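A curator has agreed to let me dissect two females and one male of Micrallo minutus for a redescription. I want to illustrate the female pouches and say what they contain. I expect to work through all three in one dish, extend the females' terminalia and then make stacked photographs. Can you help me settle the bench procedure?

Move the first photographs to before extension. A pouch crowded with loose setae gives up most of them as the final segment is drawn out, and your plates would show only the leftovers.

Give the male his own dish and instruments, since his genital setae detach easily and look like those found in females. Hold each retracted female in ethanol under glass and record both pouches, for instance with 30 stacked frames at 3×. Delay brushing and flushing until then.

Repeat the views after handling in fluid, and once more after slow extension, tallying shed setae each time. If, as I expect, extension supplies the push, few will fall before that last stage. As a first measure, gather whatever emerges into vials labeled by female and side.

Compare their length, thickness and shape with setae from each sex. If they came from a mate, which is the likelier source, they should match his, and her pouch should lack corresponding sockets.

Publish retracted and extended views together, and describe the symmetrical pouches separately from whatever each contained.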